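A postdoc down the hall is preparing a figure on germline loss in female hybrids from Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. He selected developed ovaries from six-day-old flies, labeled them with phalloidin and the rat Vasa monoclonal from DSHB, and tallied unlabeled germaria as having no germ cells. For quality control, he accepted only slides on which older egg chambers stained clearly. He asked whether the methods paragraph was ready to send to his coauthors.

It is not ready, because a slide can pass his check while its early germ cells go unseen. The monoclonal reacts with melanogaster Vasa, which hybrids produce in older chambers. It does not react with simulans Vasa, the sole version detected between the germarium and stage 3. His tally may thus combine truly empty germaria with most of the occupied ones.

The remedy is to repeat the scoring with an antibody that demonstrably stains germaria in pure simulans as well as pure melanogaster. He should optimize acquisition on the hybrid tips, since bright older chambers invite underexposure. Adding the monoclonal in a separate channel will show what proportion of occupied germaria it overlooks. That is worth knowing because the expression pattern rests on limited, qualitative evidence.

Remaining negatives need support from alpha-spectrin, which reveals spectrosomes and fusomes, and from the somatic marker Traffic jam. Extensive loss will probably remain. The revised figure should show occupied germaria as a fraction of all examined, identify the antibody and state that only developed ovaries were sampled.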